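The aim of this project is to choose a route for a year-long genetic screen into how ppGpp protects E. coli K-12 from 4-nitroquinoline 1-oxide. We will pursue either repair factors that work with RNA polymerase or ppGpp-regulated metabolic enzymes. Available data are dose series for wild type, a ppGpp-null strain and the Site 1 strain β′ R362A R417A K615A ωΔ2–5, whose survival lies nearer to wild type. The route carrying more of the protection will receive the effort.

A mutant's survival reflects both the site's importance and how completely the mutation disables it. Our allele mainly removes phosphate contacts and preserves guanine recognition, so its mild phenotype could misdirect the screen. Residual binding is plausible but unproven.

We will therefore base the decision on β′ K615A I619A D622A Q623A, with ω intact, which disrupts the guanine pocket.

Before analyzing survival, we will titrate wild-type and both mutant elongation complexes against 0.1 µM radiolabeled ppGpp and spot them onto nitrocellulose. We will fit fraction bound = Bmax × C/(Kd + C), with C denoting complex concentration. Precipitation above 12.5 µM limits precision. The pocket mutant must show negligible binding and lose ppGpp-enhanced pausing while retaining starvation responses.

We will then count survivors across doses, including a combined pocket-mutant, ppGpp-null strain to detect effects of the altered polymerase itself.

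We will choose the polymerase route if the pocket mutant approaches null sensitivity, as expected, and the combination is no worse than the null at doses leaving countable colonies. Metabolic targets take priority only if a large gap survives verified loss of binding.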